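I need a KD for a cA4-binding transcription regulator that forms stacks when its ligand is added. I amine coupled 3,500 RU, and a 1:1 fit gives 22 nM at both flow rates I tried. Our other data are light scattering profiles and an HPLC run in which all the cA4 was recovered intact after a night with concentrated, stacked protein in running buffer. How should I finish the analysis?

SPR registers mass leaving the surface, whether it leaves as intact ligand or as fragments. Crowded chips can therefore understate affinity when assembly switches on cleavage. Your stacked regulator leaves cA4 intact, so the decay represents real dissociation, and you have no need for a non-cleavable analogue.

Finish in the ordinary way. Subtract the reference channel and buffer blanks, inspect the residuals, and confirm that Rmax is plausible for your loading. Calculate KD as koff/kon, repeat the run independently, and report your 22 nM with its uncertainty and surface conditions if it holds.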